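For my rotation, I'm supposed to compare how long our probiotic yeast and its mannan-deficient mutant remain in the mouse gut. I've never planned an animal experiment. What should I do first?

First, ask your supervisor whether an approved animal protocol covers both strains and what training you need, since approval can outlast a rotation. Then draft a one-page plan with an experienced colleague:

- Compare growth, clumping and plating efficiency, because mannan mutants can give misleadingly low counts.
- Test growth in broth and on agar at your usual temperature and 36, 37, 38 and 39°C. Mice approach 38°C nightly, where a mutant that looks normal at 37°C may struggle.
- Pilot about six mice per strain across at least three cages each, since cagemates share yeast through faeces.
- A typical design is one gavage of 10^8 CFU, with fresh pellets collected beforehand, at 6 and 12 hours, then daily for a week.
- Plate weighed pellets on YPD with antibacterial antibiotics, recording CFU per gram and time until undetectable.

Probiotic yeast often disappears within days, so early samples matter most. While waiting, practise recovering both strains from spiked pellets.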